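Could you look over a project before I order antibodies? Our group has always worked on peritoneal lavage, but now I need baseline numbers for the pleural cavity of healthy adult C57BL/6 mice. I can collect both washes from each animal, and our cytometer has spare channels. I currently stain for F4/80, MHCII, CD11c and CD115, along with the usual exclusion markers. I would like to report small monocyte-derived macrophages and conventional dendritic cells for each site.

Add an antibody to RELMα, and run the peritoneal wash as your reference. In the resting peritoneum, the CD115+ CD11c+ part of the F4/80-low MHCII+ gate holds both macrophages and apparent conventional dendritic cells (cDCs). Treating CD115 as proof of macrophage identity moves those cDCs into the wrong column. Buying CD64 or CD206 will not settle it.

1. Keep both washes cold so CD115 is retained. Label for viability, CD45, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and a dump channel of CD3, CD19, Ly6G and Siglec-F.
2. Fix, permeabilize and stain RELMα intracellularly. Take a fluorescence-minus-one tube from each site through the same processing to place the cutoff.
3. Gate live, single, CD45+ dump-negative cells. Put aside F4/80-high macrophages and Ly6C+ MHCII− monocytes, and display the F4/80-low MHCII+ cells as CD115 versus CD11c.
4. Score all CD115+ CD11c− cells as macrophages and all CD115− CD11c+ cells as cDCs, even the CD11b− ones.
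5. For each wash, multiply the double-positive count D by its own RELMα+ fraction p. Give pD to the macrophages and (1 − p)D to the cDCs.
6. Confirm that CD115+ CD11c− cells show RELMα staining while monocytes and CD115− cDCs essentially do not. Any RELMα− double positives that carry Ly6C are probably maturing monocytes.
7. List cells lacking both CD115 and CD11c separately, since they may reflect CD115 loss or contamination.

Treat the pleural split as provisional. Even the peritoneal evidence is modest, and the rule needs revalidating in another tissue. Ideally, check whether the pleural RELMα+ fraction depends on CCR2, as monocyte-derived cells should, and whether the negative fraction depends on Flt3L, as cDCs should. Until then, or whenever RELMα resolves badly, also show the range you get by counting D entirely as macrophages and then entirely as cDCs.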